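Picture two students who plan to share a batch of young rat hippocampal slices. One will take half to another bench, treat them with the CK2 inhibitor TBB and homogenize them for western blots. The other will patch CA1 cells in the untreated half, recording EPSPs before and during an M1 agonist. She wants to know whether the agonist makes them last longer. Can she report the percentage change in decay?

Remember when that percentage misleads us. CK2 inhibitors slow decay themselves, so a baseline recorded in one can carry a shift that normalization erases. Laboratories disagree on this effect, which is why anyone recording in TBB should compare raw decay with vehicle.

But follow the slices here. Everything exposed to TBB goes into the homogenizer. Her cells begin free of drug, and her question concerns only the agonist. So she should divide each cell's change in decay by its baseline, multiply by 100 and report the mean with its confidence interval.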